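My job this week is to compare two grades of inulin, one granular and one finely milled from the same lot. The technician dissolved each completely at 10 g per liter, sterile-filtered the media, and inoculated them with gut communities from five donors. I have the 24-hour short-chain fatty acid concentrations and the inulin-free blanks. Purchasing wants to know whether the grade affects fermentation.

Most people would start with a paired comparison across donors, and that is right here.

I would hesitate if the grains had remained solid in the cultures. Even particles without nutritional value can nudge acid production upward, fine more than coarse, and plentiful sugar need not prevent it. That finding is inconsistent across labs, so with an insoluble fiber I would check it myself, using inert beads of varied size and mass in glucose-containing medium. But this inulin was fully dissolved and filtered. The bacteria never encountered grains of either size, and beads would answer nothing.

I will subtract each donor's blank, calculate milled minus granular for each donor, and average the five differences. The 95% confidence interval is that mean plus or minus 2.78 standard errors. I expect little difference, since both solutions contain the same lot at the same concentration. If the whole interval falls within a range too small to matter to us, I will tell purchasing that either grade will do.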